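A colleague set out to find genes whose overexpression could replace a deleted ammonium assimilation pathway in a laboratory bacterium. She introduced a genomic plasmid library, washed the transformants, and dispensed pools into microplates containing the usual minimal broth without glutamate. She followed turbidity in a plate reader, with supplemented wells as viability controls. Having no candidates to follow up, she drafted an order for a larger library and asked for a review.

Rescreen the existing library at much higher ammonium concentrations before ordering another. The broth was designed for cells with an efficient assimilation pathway. A degradative enzyme pressed into running backwards may need several times more substrate, even when overproduced. The right clone could already be in her wells, and a larger library would face the same shortage. Her supplemented controls establish only that the cells are alive.

She should split each washed pool across the standard level and about 50, 100, 150 and 300 mM ammonium, remembering that ammonium sulphate supplies two ammonium ions. Each level needs wild-type wells to reveal toxicity and empty-vector wells to reveal background growth. She should limit evaporation and allow at least eight days. Plasmids from growing wells should be retested in fresh mutant cells, with an osmotically matched control to check for a salt effect.

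This range rests on one bypass in one species, so it is a first guess. It is unlikely to help if another step limits growth. Any negative report should state the concentrations screened.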